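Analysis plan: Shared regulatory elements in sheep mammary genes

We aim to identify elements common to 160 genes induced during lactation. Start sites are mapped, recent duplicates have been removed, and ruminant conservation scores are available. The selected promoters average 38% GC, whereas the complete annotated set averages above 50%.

Discovery will use two otherwise identical searches, one modelled on DNA surrounding these genes and one on every sheep promoter. Matching composition alone could conceal modestly enriched AT-rich elements, while the general model could overlook others, so the outputs will be merged.

Composition will be addressed afterwards. We will assess enrichment over 10,000 dinucleotide-preserving shuffles, proximal excess over an equal neighbouring upstream window (binomial), and conservation relative to remaining promoter bases (rank-sum). Motifs passing all three one-sided tests, adjusted for motif number, will receive priority.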